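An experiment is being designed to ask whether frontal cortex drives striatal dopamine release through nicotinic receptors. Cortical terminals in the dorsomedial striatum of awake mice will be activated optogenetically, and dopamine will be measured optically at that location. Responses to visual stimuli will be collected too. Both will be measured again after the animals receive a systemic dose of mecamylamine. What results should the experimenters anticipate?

**Question 1: How will the two signals change?**

Thirty minutes after 10 mg/kg intraperitoneally, expect visual responses to be less than half their original size and optogenetic responses to be essentially normal. It will look as though the drug worked and the cortical effect needs no nicotinic receptors.

**Question 2: Would applying the drug at the recording site give the same answer?**

It would not. With local infusion, expect only about 40% of the optogenetic response to remain, for single pulses and trains alike. Why the protocols disagree is not settled, but the injection probably fails to reveal a real nicotinic contribution. A successful sensory control offers no protection against that mistake.

**Question 3: Which procedure should decide the matter?**

Use a cannula that combines an optical fiber with a fluid channel. Evoke dopamine twice a minute for a 7.5-minute baseline, start mecamylamine (2 µg/µL) at 0.06 µL/min, and measure again about 10 minutes into the infusion. Put the same mice through the procedure with saline, and make that comparison before accepting any systemic negative.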